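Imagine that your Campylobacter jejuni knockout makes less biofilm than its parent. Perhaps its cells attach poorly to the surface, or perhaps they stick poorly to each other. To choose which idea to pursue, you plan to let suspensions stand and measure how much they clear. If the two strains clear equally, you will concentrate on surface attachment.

Compare media and reading times before you believe that they clear equally. Split the knockout, its parent and an aflagellate control among PBS, plain Mueller-Hinton broth, and that broth with 0.002% Tween-20. Read separate tubes at 2, 6, 24 and 48 hours, treating Tween-20 at 24 hours as your default.

Each glass tube starts with 5 mL at OD600 1.0. Take off the top milliliter and read it. Leave the rest untouched in air at room temperature, then read the top milliliter again. Your score is the percentage drop.

We bother because of the cjridA knockout of NCTC 11168, whose flagella are partly impaired. Grown on Mueller-Hinton agar, it settles less than wild type under that default, time after time. In the plain liquids, or by 48 hours, it seems normal, though there we have only anecdotes. Your knockout could behave differently.

If a plain liquid shows a gap, keep it. If only detergent does, confirm by complementation. If nothing does, check the flagella by microscopy and motility, including Mueller-Hinton agar, before committing to surface attachment.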